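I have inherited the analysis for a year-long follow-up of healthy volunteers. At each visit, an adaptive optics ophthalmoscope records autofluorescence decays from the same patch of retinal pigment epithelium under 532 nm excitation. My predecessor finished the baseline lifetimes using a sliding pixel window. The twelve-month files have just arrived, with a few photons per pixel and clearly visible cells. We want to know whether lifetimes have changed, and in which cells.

One fit per cell suits the question, but I cannot compare it with the old spreadsheet. In dim retinal data, pooling gives longer mean lifetimes than pixel kernels, which I could mistake for aging. Possibly sparse histograms undersample the slow tail. Both visits therefore need identical processing from raw photons.

I will outline complete cells, drop their one-pixel borders, and sum each cell's histograms. Those with at least 300 photons get a maximum-likelihood biexponential fit, giving τm = a₁τ₁ + a₂τ₂ with a₁ + a₂ = 1.

The evidence is thin and labs disagree, so I will measure the offset by running both analyses on the baseline files. Since counts and estimator can affect it, I will also thin the cell histograms to kernel-level counts and try Bayesian refitting.

Which cells changed? Individual amplitudes and decay times repeat too poorly to tell me, even after pooling. I will compare phasors from each histogram h(t): g = Σh(t)cos(ωt)/Σh(t) and s = Σh(t)sin(ωt)/Σh(t), with ω equal to 2π times the laser repetition rate.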